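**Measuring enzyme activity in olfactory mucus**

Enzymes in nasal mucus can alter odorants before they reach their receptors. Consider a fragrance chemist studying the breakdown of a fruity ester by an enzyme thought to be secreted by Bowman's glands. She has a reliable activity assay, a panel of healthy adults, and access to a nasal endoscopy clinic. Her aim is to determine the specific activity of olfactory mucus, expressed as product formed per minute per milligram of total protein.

Specific activity falls whenever unrelated protein enters a sample, so the most important decision is how to collect the mucus. Guiding a sponge into the olfactory cleft seems ideal, since the site is visible and the fluid concentrated. Neither feature establishes which tissue produced the protein. Olfactory mucosa is discontinuous and hard to reach, and the sponge probably draws largely on neighboring respiratory lining.

The better starting point is a small lavage with the head down, which can let saline settle into the cleft. For lipocalin 15 (LCN15), a marker of Bowman's glands, it offers something like ten times the enrichment of a cleft sponge.

1. Warm the saline to 37°C, and position the donor kneeling face down with the forehead touching the floor.
2. Deliver 1 mL into one nostril and maintain the posture for one minute. Upright or high-volume washes cannot be assumed to sample the same surface.
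3. Collect the drainage in a tube as the donor stands.
4. Freeze it immediately in liquid nitrogen for storage at −80°C. Use a fresh portion to check that activity survives freezing.
5. Collect respiratory mucus on a sponge kept in the nostril for ten minutes.
6. Assay total protein, activity, and LCN15. For the marker ELISA, try 2.5 µg/mL total protein first, and establish each assay's working range by dilution.
7. Divide activity and LCN15 by total protein, so that saline dilution drops out.
8. Calculate enrichment as (LCN15/protein in the sample) ÷ (LCN15/protein in respiratory mucus). A low value calls first for a check of posture.

Experience with this approach is narrow, and an enzyme may behave differently from LCN15. Before sampling the whole panel, try lavage and a cleft sponge in opposite nostrils, calculate enrichment for the activity as well, and adopt whichever enriches better. A sponge is still appropriate if the assay requires undiluted mucus or a donor cannot maintain the position.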